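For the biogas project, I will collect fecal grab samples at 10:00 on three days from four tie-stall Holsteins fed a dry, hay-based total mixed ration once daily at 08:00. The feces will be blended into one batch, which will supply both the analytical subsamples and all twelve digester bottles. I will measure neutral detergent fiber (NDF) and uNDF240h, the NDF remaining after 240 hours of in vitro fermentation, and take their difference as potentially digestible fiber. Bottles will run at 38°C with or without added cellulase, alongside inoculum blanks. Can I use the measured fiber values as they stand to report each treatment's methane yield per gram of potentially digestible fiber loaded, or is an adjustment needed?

My first hesitation is the sampling time. With one feeding a day, fecal composition can drift around the clock, and collecting at 10:00 on three days repeats the same point in that cycle. That could bias an estimate of daily fiber excretion or whole-tract digestibility. But I am estimating neither. I need to know what goes into the bottles, and the analytical subsamples come from that very batch. Any time-of-day peculiarity is present in both the material and its measurement, so correcting for it would make my denominator less accurate.

Could the subtraction itself mislead me? Fecal fiber has already passed through a cow, so much of it is indigestible and the difference will carry more relative error than either measurement. Still, a hay-based ration should leave a measurable digestible fraction, and any error is shared by both treatments. Insoluble ash appears in both residues and largely cancels. Cellulase might release a little fiber that the 240-hour assay calls indigestible, but that would be a treatment effect against a fixed reference, and no reason to redefine the reference.

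Then I should consider where else methane could come from. The blanks account for the inoculum. Fecal protein, fat and microbial matter will also contribute, equally in both treatments, which is compatible with reporting yield per gram of fiber loaded as long as I don't call it fiber conversion. The enzyme preparation is different, because only one treatment receives it. Its protein and any sugar or glycerol stabilizers can ferment, and depending on dose, that could pass for improved digestion. Inoculum alone wouldn't reveal it.

I am confident I can use the measured values as they stand, taking NDF minus uNDF240h times the dry matter loaded, with no adjustment. My one precaution concerns the methane: I will correct the cellulase bottles against inoculum blanks given the same enzyme dose.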